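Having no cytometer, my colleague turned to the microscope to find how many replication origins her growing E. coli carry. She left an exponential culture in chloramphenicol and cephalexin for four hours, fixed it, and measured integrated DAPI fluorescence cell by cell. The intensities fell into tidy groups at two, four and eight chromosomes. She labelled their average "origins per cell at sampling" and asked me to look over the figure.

The label should read "chromosomes per cell after chloramphenicol runout", which is an upper bound on origins. Chloramphenicol halts translation almost immediately, yet cells nearing initiation can still fire, inflating the average by perhaps a quarter. Those extra rounds finish, so the groups look tidy on any instrument.

She should repeat the four-hour incubation with rifampicin (300 µg/ml) and cephalexin (36 µg/ml), then average the chromosome counts. Not every laboratory sees the same gap, so she should also image a chloramphenicol and cephalexin portion of that culture and compare the means.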